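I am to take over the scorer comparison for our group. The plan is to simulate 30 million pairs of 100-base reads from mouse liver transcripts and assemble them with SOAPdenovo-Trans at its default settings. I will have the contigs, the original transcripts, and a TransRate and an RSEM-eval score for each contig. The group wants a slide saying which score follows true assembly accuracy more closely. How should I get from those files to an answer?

The obvious move is to correlate each score with accuracy across the whole assembly and pick the larger number. But in this kind of assembly, bottom-scored contigs include accurate ones, and counting that group puts RSEM-eval behind TransRate. Taking it out reverses the order. One correlation can be roughly halved while the other barely moves, so my slide could show a convincing winner that rests on that group.

I'll get accuracy from reciprocal best BLAST hits, as the harmonic mean of nucleotide precision and recall, and plot the scores against it. My first try at marking the low bands will be minimum TransRate score or RSEM-eval at or below zero, adjusted if the plots disagree.

Then I need four Spearman values: both tools on all rows, and both on the rows that neither tool flags. The second pair can't stand alone, because the scores themselves chose those rows. I'll add the cutoffs, counts and paired bootstrap intervals for the differences.

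Are the accurate low scorers duplicates? Perhaps, though they might just be weakly expressed. I won't claim either without inspecting them. The slide will show both comparisons and state whether the order or gap changes.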